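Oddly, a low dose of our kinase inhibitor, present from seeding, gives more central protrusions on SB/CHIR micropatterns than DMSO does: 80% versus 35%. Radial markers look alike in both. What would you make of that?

My first guess is that the inhibitor slows growth or reduces attachment, leaving circles subconfluent at induction while your DMSO circles fill. Full circles tend to form domes instead of protrusions but usually keep a SOX2 center and T edge, which would explain your similar markers. It could also alter contractility so that the center deforms more easily. That could fit ROCK inhibition, a fairly common off-target activity, so check the compound's selectivity profile.

To tell these apart, measure coverage and count nuclei per circle at the start of induction. Run a DMSO seeding density series giving roughly 50%, 70%, 90% and full coverage. Alongside it, give the inhibitor from seeding until induction, during SB/CHIR only, or throughout. If early exposure is enough and coverage-matched controls also approach 80%, starting density probably explains it. If late exposure works at matched density, stain for phospho-myosin light chain and F-actin, and use EdU to check proliferation. A structurally unrelated inhibitor of the same kinase would help show whether it is on target.

Score blind across three independent platings, and include a later time point in case controls just catch up. Measure the marker domain widths too, since a modest shift in the ratio of center to edge is easy to miss by eye. If you want to boost yield, first try seeding fewer cells or inducing earlier, with circles at least half covered but not full. If you still need the inhibitor, confirm that the extra protrusions mature normally.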